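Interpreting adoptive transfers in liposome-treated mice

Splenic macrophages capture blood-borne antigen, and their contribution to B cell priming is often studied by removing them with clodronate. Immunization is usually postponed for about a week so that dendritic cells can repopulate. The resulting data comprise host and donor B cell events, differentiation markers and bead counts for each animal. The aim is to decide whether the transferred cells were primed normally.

Judge the donor response against the B cells remaining in the same spleen. The recovery interval can leave that population deeply depleted, and if responders track a halved pool, normal priming yields half as many cells in every subset.

First document total lymphocyte and B cell numbers as a separate result, counting CD19-dim plasmablasts among the B cells. This check is essential because the evidence is sparse and laboratories disagree.

Where numbers have fallen, divide each donor subset's events by all B cell events and multiply by 100. Use only host B cells in the denominator when donors contribute substantially. Test these percentages on a log scale, blocking by experiment.

Unimmunized recipients show whether the adjustment is fair. Retain it if treatment leaves their donor frequency unchanged, and return to counts if it leaves their donor number unchanged. If both shift, divide responding counts by the matching unimmunized group's mean donor count.

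Finally, examine donor composition. A selectively impaired subset should stay low after adjustment and also form a smaller fraction of donor cells.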